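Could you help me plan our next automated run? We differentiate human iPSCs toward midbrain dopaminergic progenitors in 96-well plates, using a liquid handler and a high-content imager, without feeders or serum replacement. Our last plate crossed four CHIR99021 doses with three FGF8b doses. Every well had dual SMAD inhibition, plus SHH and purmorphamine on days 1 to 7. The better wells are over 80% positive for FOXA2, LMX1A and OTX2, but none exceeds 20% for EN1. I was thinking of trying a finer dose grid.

FOXA2, LMX1A and OTX2 become widespread before midbrain identity is complete, so high counts do not show that cells have had enough Hedgehog stimulation. Longer purmorphamine exposure can lift EN1 markedly without moving those counts. All your wells lost the agonist on day 7, and a finer grid would carry that same possible limit. Test duration first.

Program day 0 as Neurobasal with B27, 100 nM LDN193189, 10 µM SB431542 and about 0.8 µM CHIR99021, adjusted so that OTX2 transcripts dip modestly without GBX2 appearing. Drop SB431542 on day 5. Introduce 2 µM purmorphamine and 100 ng/mL SHH on day 1, since adding them on day 0 can lower LMX1A or make batches less consistent. Supply 100 ng/mL FGF8b from day 9 and 7 µM CHIR from day 11, maintaining both until fixation on day 16.

Have the robot omit purmorphamine from day 7 in half the wells and continue it to day 16 in the rest. Keep SHH throughout in both groups so that only one thing differs. Run at least three independent differentiations, because wells on a plate are technical replicates.

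Set the imager to report EN1/LMX1A double-positive nuclei as a fraction of all nuclei. Take the schedule that wins consistently while retaining FOXA2 and OTX2. Do not substitute qPCR for this count, as extra transcript may come from cells that were already positive. Exclude anterior hindbrain, which also expresses EN1, by confirming OTX2 co-staining and low GBX2 and KROX20.

Afterward, tune harvest day and the CHIR boost in separate runs. Mature some wells and verify that TH-positive neurons keep EN1 and FOXA2.

The evidence for extension is narrow and its mechanism is untested, so let your plates decide. The gain may differ without SHH, FGF8b or the boost, and may be small where an early WNT boost already gives high EN1.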